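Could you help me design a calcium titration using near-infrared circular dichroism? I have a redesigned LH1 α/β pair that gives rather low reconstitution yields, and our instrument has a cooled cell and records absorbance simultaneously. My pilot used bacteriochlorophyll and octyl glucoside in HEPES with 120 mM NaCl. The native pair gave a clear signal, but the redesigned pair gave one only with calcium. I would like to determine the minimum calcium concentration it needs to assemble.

First establish whether there is a minimum. Your NaCl alone supplies twice the roughly 0.06 M ionic strength that can abolish weak calcium-free assembly, whichever instrument observes it. Native polypeptides can tolerate such conditions, so their signal doesn't validate the buffer.

1. Above all, start near 0.02 M. Use 435 mg Tris base with 221 mg Tris hydrochloride per 100 mL, unsalted and untitrated. Avoid ordinary phosphate buffer, which is too high in ionic strength and precipitates calcium.
2. Optimise B820 absorbance by diluting the pigmented mixture from 0.9% detergent toward 0.64%.
3. Prepare samples spanning zero to 5 mM CaCl₂. Since I = ½Σcz², for molarity c and charge z, replace each omitted 1 mM CaCl₂ with 3 mM NaCl. Keep one sample free of both.
4. At 4 °C, quantify LH1 against free pigment by absorbance, interpreting CD shape and peak position separately.
5. Test higher salt too, because these limits are provisional.

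Assembly at zero calcium means you should report any enhancement and the ionic strength. An absent signal establishes only non-detection in that mixture.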